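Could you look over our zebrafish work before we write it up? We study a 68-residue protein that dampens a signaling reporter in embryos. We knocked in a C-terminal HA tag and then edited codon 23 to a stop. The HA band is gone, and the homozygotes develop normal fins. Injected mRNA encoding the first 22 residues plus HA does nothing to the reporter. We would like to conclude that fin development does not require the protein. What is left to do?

You still need to test the peptide your fish can make, which is 22 residues with nothing attached. Your blot cannot see it, because translation stops before HA. Your injected version is about 40% longer, and even that small tag can inactivate a working peptide. How often this happens is unknown, so check directly.

1. List the allele's possible products, including any from downstream in-frame starts.
2. Make a null mRNA with a stop at codon 2, removing those starts if present. Keep the rest unchanged to limit RNA effects.
3. In embryos lacking endogenous activity, compare untagged wild type, the untagged codon 23 allele, the null and an empty control.
4. From normalized reporter signals, calculate (null − mutant)/(null − wild type). A value near zero supports loss of inhibition, while one or more indicates retention.
5. Score fins in a line that makes no peptide. If only that line is defective, try rescue with the untagged fragment. If it too is normal, the protein is dispensable under your conditions.

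For now, report that truncation caused no detectable fin defect and that the requirement is unresolved.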